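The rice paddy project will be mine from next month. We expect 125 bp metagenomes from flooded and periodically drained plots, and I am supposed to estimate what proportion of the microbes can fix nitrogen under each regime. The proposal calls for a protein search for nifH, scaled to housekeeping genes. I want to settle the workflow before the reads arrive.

Nitrogenase needs several subunits, and this plan trusts one to speak for the rest. That assumption runs into trouble for C-P lyase in short-read ocean metagenomes, where phnJ can be roughly ten times as abundant as its partner phnI and trend the opposite way with depth. It doesn't follow that nif genes in mud behave likewise, but comparing subunits is a sensible place to start.

I'll count nifH, nifD and nifK, after confirming that they co-occur in my reference genomes. Each count gets divided by gene length and by its mean copy number among carriers. I'll then divide by the average length-corrected count of recA, atpD, tufA, gyrB and hsp70. Within the same plots, I'll compare the three abundances, their best-hit lineages and their response to drainage.

Should one lineage produce a surplus, I'll run about 100 of those reads against a general protein database, and look for the partner genes in its genomes and my references.

If the genes agree, nifH can be the summary. If they don't, I'll tabulate each estimate and leave the disputed proportion or drainage effect undecided.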